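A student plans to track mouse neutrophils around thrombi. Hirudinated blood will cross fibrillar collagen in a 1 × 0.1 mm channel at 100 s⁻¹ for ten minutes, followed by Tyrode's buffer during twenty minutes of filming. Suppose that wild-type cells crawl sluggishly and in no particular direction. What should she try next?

Notice that the target is built under one condition and observed under another. A structure may emit a signal only while it is being supplied with material, so it can look intact after it has ceased to attract anything.

Here the buffer ends the delivery of platelets. Human neutrophils slow down and lose their upstream preference after such a wash, probably because only growing thrombi sustain a plume of attractant. If mouse cells behave alike, she could wrongly decide that they ignore thrombi.

She should therefore try filming while whole blood is still flowing. Label it directly with 1 µM DiOC6 and 2 µg/mL Hoechst, and hold 10 µL/min through ten minutes of growth and twenty of recording. This takes 0.3 mL plus dead volume. Since the effect is only suspected in mice, she should also run a washed channel from the same blood. If washing is responsible, upstream crawling should appear only in the unwashed one.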